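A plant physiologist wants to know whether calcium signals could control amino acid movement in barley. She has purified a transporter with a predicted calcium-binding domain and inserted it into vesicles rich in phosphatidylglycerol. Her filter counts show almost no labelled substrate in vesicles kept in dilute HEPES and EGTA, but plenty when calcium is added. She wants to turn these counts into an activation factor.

A simple ratio would credit the protein with calcium's effect on the membrane. Write uptake as roughly activity, A, times the fraction of functional vesicles, F. Then:

Uptake ratio = (A with calcium/A without) × (F with calcium/F without).

At low salt, chelation deprives anionic lipids of counter-charges and apparently lowers F, inflating the ratio. To bring the second factor towards one, reconstitute with magnesium and keep about 1.5 mM free in both conditions. Check using a sensor-free construct, whose ratio should be one. Only then does wild-type stimulation indicate regulation.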